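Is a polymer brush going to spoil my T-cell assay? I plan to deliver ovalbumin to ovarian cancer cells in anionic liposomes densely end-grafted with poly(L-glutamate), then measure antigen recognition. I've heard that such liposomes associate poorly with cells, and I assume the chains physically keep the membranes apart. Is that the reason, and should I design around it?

Do plan around it. In at least one ovarian cancer line, this graft cuts association roughly tenfold relative to bare liposomes, while the same polymer layered over poly(L-arginine) raises it roughly tenfold. Your brush explanation is plausible but hasn't been demonstrated. Some grafts even help, as hyaluronan does in CD44-rich liver cancer cells.

Weak recognition could therefore just reflect poor delivery. Compare fluorescent bare, grafted and layered particles on your cells at equal lipid, correcting for background and brightness. Since layered particles tend to remain outside, take both bare and layered versions into the T-cell pilot.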